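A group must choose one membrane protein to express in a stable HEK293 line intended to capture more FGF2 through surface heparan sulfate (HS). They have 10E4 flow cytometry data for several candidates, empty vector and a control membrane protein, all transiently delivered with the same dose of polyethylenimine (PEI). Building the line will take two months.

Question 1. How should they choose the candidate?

The usual approach is to pick the largest increase over empty vector, but this can reward the wrong property. PEI drives HS proteoglycans into cells, so a protein that slows the loss outshines equally dosed controls without raising resting HS. That advantage would vanish in a stable line. They should retest before choosing.

Question 2. What should the retest contain?

They should deliver candidates and both controls with Lipofectamine and PEI in parallel, include untreated cells, and harvest together without trypsin. Lipid-delivered empty vector must stain like untreated cells; otherwise, they should try electroporation or inducible expression. A probe that does not bind HS should confirm similar surface expression across reagents.

Question 3. Which outcome justifies building the line?

Using background-subtracted medians, R = candidate / empty vector should exceed one with both reagents, and staining should exceed that of untreated cells. A PEI-only recovery toward untreated levels suggests protection. Evidence for protection is sparse, so they should estimate log(R with PEI) − log(R with lipid) themselves, with a confidence interval across independent transfections.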